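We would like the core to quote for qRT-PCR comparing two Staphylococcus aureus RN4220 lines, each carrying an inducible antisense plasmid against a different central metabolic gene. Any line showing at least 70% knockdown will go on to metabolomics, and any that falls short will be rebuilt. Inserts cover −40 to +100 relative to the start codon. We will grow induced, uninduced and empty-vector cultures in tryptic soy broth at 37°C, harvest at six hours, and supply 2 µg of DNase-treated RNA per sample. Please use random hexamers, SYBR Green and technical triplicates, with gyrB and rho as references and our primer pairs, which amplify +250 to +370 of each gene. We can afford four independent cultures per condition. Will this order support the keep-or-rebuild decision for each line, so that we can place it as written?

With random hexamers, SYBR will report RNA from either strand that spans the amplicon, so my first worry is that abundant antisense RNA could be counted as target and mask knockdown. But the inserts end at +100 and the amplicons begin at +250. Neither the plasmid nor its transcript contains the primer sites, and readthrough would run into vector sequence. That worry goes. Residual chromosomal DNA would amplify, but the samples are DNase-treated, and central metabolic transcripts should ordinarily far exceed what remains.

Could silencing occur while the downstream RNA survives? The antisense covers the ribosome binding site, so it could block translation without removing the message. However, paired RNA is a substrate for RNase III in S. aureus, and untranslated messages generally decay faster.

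Yet a cut within the duplex would fall at least 150 bases from the amplicon. For these primers to register it, the severed downstream piece must also disappear quickly, and a general tendency to decay doesn't guarantee that for either gene. If the piece lingers, a silenced line and a failed one give the same reading, however many cultures are tested.

Reasoning shows only that this could happen. That it does is a finding from limited experiments with antisense in staphylococci, where signal across the paired site can almost vanish while downstream signal barely moves. Results differ between labs and the cause is unsettled, so it needs checking for these genes.

I would not place the order as written. I'd add one pair per gene, with the forward primer near +20 and the reverse near +180, and run it beside the downstream pair on the same cDNA. The antisense lacks the reverse primer's site, so it cannot amplify exponentially. I'd apply the 70% cutoff to this new amplicon and report both positions separately. Since abundant antisense might interfere with the reaction, I'd check that an equal mix of induced and uninduced RNA reads at their linear average. If neither position falls, I'd measure enzyme activity before rebuilding, because translation could still be blocked.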